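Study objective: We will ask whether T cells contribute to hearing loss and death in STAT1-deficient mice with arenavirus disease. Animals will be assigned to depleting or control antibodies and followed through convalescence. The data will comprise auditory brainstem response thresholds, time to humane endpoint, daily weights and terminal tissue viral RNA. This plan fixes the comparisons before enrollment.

The outcome of removing two T-cell subsets need not predict the outcome of removing one. In type I interferon receptor knockouts with a usually survivable Crimean-Congo hemorrhagic fever infection, CD4 or CD8 depletion kills most animals, while joint depletion spares more. Findings vary across laboratories and models, so we will test for that ordering in ours.

**Groups.** Isotype, anti-CD4, anti-CD8 and combined arms will run concurrently, balanced for sex, cohort and total antibody. Depletion will be verified in tissue.

**Mortality.** Each arm will be compared with isotype, and each single arm with the combination. If a single arm fares worse than the combination, we will replicate and assess each subset against isotype. Otherwise, the single arms will indicate dominance or compensation.

**Other outcomes.** We will estimate differences in hearing, weight recovery and late RNA. Late measurements will appear beside death counts, because an arm could seem to hear well simply by losing its sickest members.

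**Decision rule.** We will call T cells unimportant only if confidence intervals exclude meaningful effects on all four outcomes.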